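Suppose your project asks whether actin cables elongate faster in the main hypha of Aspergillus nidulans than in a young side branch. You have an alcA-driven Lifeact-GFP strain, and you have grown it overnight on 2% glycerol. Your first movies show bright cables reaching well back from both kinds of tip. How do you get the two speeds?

You begin by growing fresh cells. Even on glycerol, alcA makes enough Lifeact to stabilize cables and cut their elongation rate about sixfold. Use minimal medium containing 2% threonine plus 0.01% glucose, overnight at 28°C and during imaging. That trace of repressor alongside the inducer brings expression below the glycerol level, so cables stay visible and recover most of their speed. Then divide length gained by time, expecting roughly 0.4–0.6 µm/s. The recipe has had little testing, so check it against a separate GFP-tropomyosin strain, for which glycerol is suitable.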